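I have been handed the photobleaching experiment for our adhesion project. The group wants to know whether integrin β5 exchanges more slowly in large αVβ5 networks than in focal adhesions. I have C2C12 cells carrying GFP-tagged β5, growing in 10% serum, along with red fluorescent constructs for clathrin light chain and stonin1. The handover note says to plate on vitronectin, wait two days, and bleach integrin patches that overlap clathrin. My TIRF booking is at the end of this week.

My recovery curves will only answer the question if I bleach real networks. At two days on vitronectin I should expect mainly focal adhesions, with large networks taking about ten days. Fibrillar collagen I should get me there in one to three.

I will mix rat-tail collagen (3–4 mg/mL), 10× DMEM and 10× reconstitution buffer 8:1:1 on ice, reaching 26 mM bicarbonate, 20 mM HEPES and pH 7.4. Then I will spin it cold at 9,000 g for 3 minutes and spread the thinnest film I can on chilled glass. It needs 5 minutes on ice and 30 minutes at 37 °C with 5% CO₂, and must stay wet.

Choosing spots by clathrin would give me plaque kinetics, because most of a network has none. I will use the stonin1 construct instead, bleach connected regions positive for both β5 and stonin1, and confirm on a fixed dish that these lack paxillin. Any plaque measurements get their own category.

The evidence for the timing is only illustrative images, so I will check both coatings daily before my booking.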